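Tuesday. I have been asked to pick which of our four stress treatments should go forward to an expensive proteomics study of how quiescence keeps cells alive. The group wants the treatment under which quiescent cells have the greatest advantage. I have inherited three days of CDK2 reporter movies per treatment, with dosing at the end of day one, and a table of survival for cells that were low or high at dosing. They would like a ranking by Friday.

I could rank the table's gaps, but stresses differ enormously in how many cycling cells they push into quiescence. If those converts share the protection, the visible gap is the real one times (1 − f), with f the fraction converting. My best candidate could come last just because most cells convert.

So I need the traces after dosing, daughters included. I'll separate lineages that were already low, became low and stayed active. I'll start with daughters holding at or below 0.5 from three hours after anaphase, or falls below 0.6 without mitosis, calibrated on untreated cells. Then I'll plot three survival curves per treatment and rank on quiescent versus persistently active, listing f beside each.

Early deaths never get to convert, so I'll recheck using cells classified alive at a fixed later time, ignoring drops just before death. I'll also halve weights at division so that large families don't dominate.

Before we spend anything, I want p21 knockouts, which lack spontaneous quiescence, compared with wild type under stress and vehicle. Extra stress deaths would be supportive, though not proof. Small classes may leave my ranking uncertain, so I'll show intervals.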